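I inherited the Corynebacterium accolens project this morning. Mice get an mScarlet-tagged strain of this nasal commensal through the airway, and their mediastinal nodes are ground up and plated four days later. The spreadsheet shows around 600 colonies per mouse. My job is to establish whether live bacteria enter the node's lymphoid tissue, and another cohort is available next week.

I could get 600 colonies entirely from bacteria caught on the capsule or in attached lymphatics, even after rinsing. I need positions as well. I'll plate half the next cohort for viability and section untrimmed nodes from the rest at several depths. After B220, CD3 and DAPI staining, I'll tile whole sections and count intact bacteria in surrounding tissue, capsule or subcapsular sinus, B zones and T zones, mouse by mouse. Growth plus bacteria in B or T zones would support entry on day four. With peripheral bacteria alone, I can only claim drainage.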